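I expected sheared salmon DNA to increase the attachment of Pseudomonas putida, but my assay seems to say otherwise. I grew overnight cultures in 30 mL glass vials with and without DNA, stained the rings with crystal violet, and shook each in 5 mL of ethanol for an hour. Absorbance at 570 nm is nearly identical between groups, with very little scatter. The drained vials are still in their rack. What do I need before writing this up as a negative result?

Keep that rack, because part of your result may still be in it. A layer grown with DNA can hold dye more tightly, so extra staining may never reach the ethanol. Low scatter cannot expose a loss shared by every treated vial.

1. Look for leftover purple against a white background.
2. Give every vial 5 mL of 10% (v/v) acetic acid, even controls and colorless ones. Let it wash the whole ring for one hour, then read at 570 nm against the acid.
3. If stain persists, repeat throughout until readings are near the blank.
4. Run uninoculated vials with and without DNA as blanks, and make dye standards in both solvents.
5. Calculate each fraction's mass as blank-corrected absorbance × dilution factor × volume / standard-curve slope. Report the fractions and their sum.

Your negative result may survive. Accept it if the confidence interval for the difference in totals rules out a meaningful effect. If totals rise, check cell numbers independently, because DNA itself binds crystal violet. For now, you can claim only that ethanol-extractable dye did not detectably differ.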